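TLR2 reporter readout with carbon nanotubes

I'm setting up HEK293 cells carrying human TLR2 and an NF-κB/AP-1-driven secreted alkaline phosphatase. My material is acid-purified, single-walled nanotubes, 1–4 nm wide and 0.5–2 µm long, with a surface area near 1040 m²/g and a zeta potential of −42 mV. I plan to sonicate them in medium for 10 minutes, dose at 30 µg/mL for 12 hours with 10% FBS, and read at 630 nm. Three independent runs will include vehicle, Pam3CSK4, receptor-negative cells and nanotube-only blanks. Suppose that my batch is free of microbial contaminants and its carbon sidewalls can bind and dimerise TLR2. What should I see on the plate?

Let's imagine that every control behaves and we still misread the plate. What could have happened between dosing and colour development?

Serum could have covered the sidewalls. Our dose supplies about 0.03 m² per mL, enough to hold very roughly 30–100 µg of protein, against about 4 mg available. So we should expect a coating. To abolish signalling, however, it would have to block nearly every contact for 12 hours. Proteins pack imperfectly on tubes this narrow and can exchange, while each tube offers many sites and the reporter accumulates. Attenuation seems likelier than silence. Could the coating itself activate TLR2? Receptor-negative cells would miss that, but we have no particular reason to expect it to dominate over sidewalls that already activate the receptor.

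The tubes might also adsorb the secreted phosphatase, which cell-free blanks would not reveal. Here the serum helps us, since it occupies most of that surface before any reporter appears. Black nanotubes also absorb at 630 nm, but our blanks measure that contribution.

We should therefore see more blue product and higher blank-corrected absorbance in nanotube-treated TLR2 cells than in vehicle wells, probably below the Pam3CSK4 response, with receptor-negative cells near baseline. That would show TLR2-dependent activation. If we want to attribute it specifically to bare carbon, a serum-free comparison would help, but the planned assay should detect the response.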